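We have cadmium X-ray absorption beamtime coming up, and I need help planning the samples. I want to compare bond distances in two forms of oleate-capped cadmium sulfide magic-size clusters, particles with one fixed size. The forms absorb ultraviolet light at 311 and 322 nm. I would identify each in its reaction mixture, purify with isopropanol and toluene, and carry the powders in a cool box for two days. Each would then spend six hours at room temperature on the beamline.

Your priority is to confirm each powder's identity through to the end of beamtime. Purifying oleate-capped CdS clusters this way sometimes makes ordinary quantum dots, and temperature alone switches the two forms, including in powder. Either change would leave you fitting averaged bond distances. What one lab finds is not always what another finds, so run this sequence on your own batches.

1. Heat the cadmium oleate and sulfur mixture at 180 °C for 20 minutes. Incubate for about 20 hours, at 4 °C for 311 nm or 60 °C for 322 nm, and save both ultraviolet-visible spectra.
2. Combine about 160 mg of each with 3 mL of isopropanol and 1 mL of toluene. Centrifuge, vacuum-dry promptly, redisperse a little and scan at once.
3. Keep oleate if each peak holds its position and roughly 10 nm width, with nothing new at longer wavelengths. Exchange between the two peaks means switching, and added absorption past both points to dots.
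4. For dots, first try faster drying or an aprotic precipitating solvent, then rescan. You can also adapt the synthesis to phenylacetic acid, which gives both powders without notable dots. Check those too, and report the coating, since an identical core isn't established.
5. Give spare powder two days in the cool box and six hours at room temperature, then scan. If the 311-to-322 nm ratio moves here or during purification, try less time or another temperature, keep out moisture and alcohol, and repeat.
6. Scan material recovered from the beamline.

The scientist replies, "So what makes the dots, and would your plan change if we knew?"

It could be the oleate, the isopropanol or slow drying, and that remains open. Knowing would help you pick a remedy, but you would need the same spectra to confirm that it worked. Rehearse now, and compare bond distances only for samples whose final spectra match their originals.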